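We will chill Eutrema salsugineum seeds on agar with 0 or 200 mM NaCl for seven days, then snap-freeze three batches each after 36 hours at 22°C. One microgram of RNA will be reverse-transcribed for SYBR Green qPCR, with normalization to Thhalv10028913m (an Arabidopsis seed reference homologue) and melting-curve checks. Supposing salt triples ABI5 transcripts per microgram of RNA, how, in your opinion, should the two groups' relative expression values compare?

Let's start with what we calculate, which is ABI5 divided by the reference transcript, in salt relative to control. With equal RNA input, our answer is three divided by whatever fold change the reference undergoes per microgram.

So we should ask whether the reference moves. At 36 hours the control seeds will probably be further toward germination than the salted ones, and many ordinary housekeeping transcripts change during that transition. To erase our result, though, the reference would have to triple in salt, and even reducing it to twofold would take a 1.5-fold rise. A fall would exaggerate the induction instead. We have chosen the homologue of a gene used specifically as a seed reference, in a close relative, and both groups are imbibed seeds of the same age. Homology doesn't guarantee stability, but modest drift is much more likely than a change that overturns the comparison. As a rough illustration, a 20% shift either way would give us 2.5- to 3.8-fold.

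We might also wonder about polysaccharides from the seeds inhibiting reverse transcription. That would affect both transcripts in a sample and largely cancel in the ratio, so it would need to be both gene-selective and treatment-specific to mislead us. Nothing here points to that. Since we load equal RNA, the raw reference Ct values give us a useful check on both concerns, and they should agree between groups within roughly half a cycle.

We should therefore expect the salt-treated seeds to show about three times the relative ABI5 expression of the controls. With the control set to 1, salt should come out near 3, corresponding to a ΔΔCt of about −1.6 at near-perfect amplification efficiency. The planned normalization should recover that increase.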